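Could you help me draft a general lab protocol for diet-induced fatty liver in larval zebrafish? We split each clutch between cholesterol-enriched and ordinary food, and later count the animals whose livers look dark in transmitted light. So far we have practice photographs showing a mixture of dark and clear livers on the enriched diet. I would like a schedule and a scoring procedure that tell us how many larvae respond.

Put about 48 hours without food between the last meal and scoring. Opacity keeps developing over that interval, and counting fed larvae can overlook around a third of responders. A 24-hour fast is only slightly better. Build the protocol around those two days.

1. Starting five or six days after fertilization, feed 4% cholesterol by weight twice daily for about a week. Prepare the siblings' food identically, omitting the added cholesterol.
2. Two hours after the final meal, move both groups into clean water containing no food.
3. Two days later, anesthetize and photograph them at constant illumination, exposure and white balance.
4. Record each liver as dark or clear, and calculate mean liver gray value divided by mean adjacent muscle gray value. Darker livers give smaller numbers.
5. Verify lipid in a subset with Oil Red O, and confirm that controls are clear, since prolonged starvation can also make livers fatty.

Support for the exact timing is modest, and strains vary. Before adopting it, image individually housed larvae after 0, 24 and 48 hours, and keep whichever interval best separates the diets. Report your endpoint as fasting-associated steatosis, with the duration stated.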